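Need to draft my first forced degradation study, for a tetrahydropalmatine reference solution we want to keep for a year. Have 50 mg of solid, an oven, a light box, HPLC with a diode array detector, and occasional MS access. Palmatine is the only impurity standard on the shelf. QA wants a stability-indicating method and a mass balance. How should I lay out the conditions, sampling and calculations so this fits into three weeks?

Use week one for scouting and separation, week two for the definitive run, and week three for MS, repeats and reporting. Agree criteria with QA first, typically 5 to 20% degradation, resolution above 1.5, passing peak purity and 95 to 105% mass balance.

Make 25 mL at 1 mg/mL, reserving the remaining solid. Stress 1 mL portions at 0.2 mg/mL in your storage solvent, using 0.1 M HCl and 0.1 M NaOH at 60 °C, 0.3% peroxide at room temperature, and heat alone at 60 °C. For light, deliver 1.2 million lux hours plus 200 Wh/m² UVA beside a foil-wrapped control.

Sample duplicates at 0, 4, 24, 72 and 120 hours, with blanks and unstressed controls. Neutralize acid and base samples, inject peroxide samples immediately, and stop at about 10% loss.

Try a C18 gradient with ammonium formate and acetonitrile, quantifying at 280 nm. Calibrate palmatine separately, correcting for counterion and water, because its response differs substantially. Mass balance is 100 times remaining parent plus degradants, divided by initial parent, all in moles. Report unknowns as parent equivalents, and use MS on any shortfall.

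This won't establish a year's shelf life, so store amber aliquots now for testing at 0, 3, 6, 9 and 12 months.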